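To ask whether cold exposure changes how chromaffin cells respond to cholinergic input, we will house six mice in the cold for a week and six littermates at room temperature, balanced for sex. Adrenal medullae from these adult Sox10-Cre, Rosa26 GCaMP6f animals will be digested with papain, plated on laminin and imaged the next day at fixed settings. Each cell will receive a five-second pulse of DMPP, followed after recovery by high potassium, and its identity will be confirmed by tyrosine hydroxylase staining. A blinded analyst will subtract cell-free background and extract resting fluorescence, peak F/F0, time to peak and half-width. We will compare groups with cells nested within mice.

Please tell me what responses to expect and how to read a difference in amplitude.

Most healthy chromaffin cells should brighten within a second or a few seconds of DMPP arriving, often severalfold, and recover over seconds to tens of seconds. Potassium should give a comparable or larger response. Cold could plausibly enhance the nicotinic response, but I would not predict the direction confidently, and DMPP leaves the muscarinic part of cholinergic input untested.

Sox10-Cre also labels the medulla's glia, though tyrosine hydroxylase staining deals with that. Papain may clip surface receptors, and a night in culture may erase some adaptation. Both groups receive the same treatment, so these mainly limit what a null result means. Blinding and nesting are appropriate, with six mice per group as the real sample size.

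My main concern is that GCaMP6f supplies the denominator as well as the signal. Its resting fluorescence is dim and depends on both expression and resting calcium. If cold raises resting calcium, an unchanged peak will give a smaller F/F0 and look like reduced sensitivity. Background subtraction cannot fix that, and resting fluorescence alone cannot distinguish more calcium from more indicator, which would itself buffer and slow the transient. The indicator may also approach saturation during strong stimulation, hiding a real increase. Potassium cannot establish that ceiling, since its response depends on calcium channels that cold might also alter.

I would keep the design and end each recording with ionomycin in high calcium before fixation, at settings that leave this maximum within the camera's range. Express baseline and peaks as fractions of that maximum alongside F/F0. A DMPP difference that survives this, with potassium responses unchanged and below the ceiling, points to nicotinic receptors or their coupling to depolarization. A shift in both responses suggests calcium entry or handling, while a difference that vanishes probably arose in the baseline. Peaks at the ceiling leave the comparison unresolved, and none of these amplitudes directly measures secretion.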